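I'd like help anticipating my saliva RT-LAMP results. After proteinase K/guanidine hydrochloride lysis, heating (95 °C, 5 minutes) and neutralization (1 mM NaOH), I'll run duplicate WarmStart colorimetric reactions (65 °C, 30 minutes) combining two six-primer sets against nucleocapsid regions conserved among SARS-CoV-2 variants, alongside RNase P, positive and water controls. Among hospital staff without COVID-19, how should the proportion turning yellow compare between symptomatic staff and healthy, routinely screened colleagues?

Let's start in the mouth. Neither group has SARS-CoV-2 RNA, but symptomatic staff more often carry rhinovirus, influenza or seasonal coronaviruses. Proteinase K and guanidine release those genomes along with human and bacterial nucleic acids, and heating inactivates the protease. So we do carry more foreign viral RNA into the symptomatic group's reactions.

Could it amplify? Twelve primers offer plenty of partial matches, but LAMP needs at least six regions recognized in the right order and spacing to run efficiently. Seasonal coronavirus nucleocapsid genes are too divergent to make that likely, and conservation among SARS-CoV-2 variants doesn't imply conservation across coronaviruses. That RNA should remain a bystander. The primers can occasionally amplify one another, but stopping at 30 minutes limits this, and it has no reason to follow symptoms.

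Next we follow the protons, because yellow really means that phenol red has become acidic. Acid from saliva can reach the tube too, and 1 mM NaOH won't neutralize every specimen. Could illness tip the balance through dry mouth, lozenges or drinks? It could in an occasional sample, but healthy staff also drink coffee and get dehydrated, and dilution into the reaction softens these differences. To separate the groups, mild illness would have to produce strongly acidic saliva considerably more often, and we have little reason to expect that. Such samples also reveal themselves by turning orange or yellow before incubation.

We should therefore expect a low and similar proportion of yellow reactions in both groups, roughly zero to a few percent, with no meaningful excess from other respiratory infections. We collect at least 30 minutes after food, drink or lozenges, confirm that tubes start pink, and repeat discoloured samples or discordant duplicates. Valid negatives will have pink nucleocapsid and water reactions, with yellow RNase P and positive controls.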